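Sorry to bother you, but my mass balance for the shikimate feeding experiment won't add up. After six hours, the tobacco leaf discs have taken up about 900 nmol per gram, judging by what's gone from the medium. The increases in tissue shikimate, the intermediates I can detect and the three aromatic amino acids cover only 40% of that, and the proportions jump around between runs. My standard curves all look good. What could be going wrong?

Most likely the missing shikimate has moved beyond the compounds you measure. Cut tobacco discs make plenty of chlorogenic acid, scopolin and wall-bound phenolics, while aromatic amino acids also enter protein. Shikimate can also become quinate or hydroxycinnamoyl esters. Recovering 40% is therefore plausible, and variable wounding could explain the shifting proportions.

Next, you may be overestimating uptake, because loss from the medium includes microbial consumption and solution carried away on the discs. Rinse the discs and assay the rinses, weigh the medium to correct for evaporation, and include a zero-time dip. Incubate some medium after removing the discs to check for microbes.

Extraction losses or ion suppression are also possible, even with good solvent standard curves. Spike tissue before and after extraction: low response in both suggests suppression, while low recovery only in the first indicates extraction loss.

Feeding shikimate bypasses feedback at DAHP synthase, so arogenate and prephenate may build up. Both recover poorly, lowering your total, and unbuffered or acidic extraction converts them to phenylalanine and phenylpyruvate respectively, shifting the proportions. Compare your extraction with one phase-separated at pH 10 and kept alkaline, resolving arogenate from phenylalanine by HILIC. Lower phenylalanine with higher arogenate at pH 10 reveals conversion that phenylalanine spikes miss.

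The quickest check is to measure chlorogenic acid and quinate in your existing extracts against unfed discs incubated equally long. For the next run, randomise discs from matched leaves, keep lighting constant, and sample at 0, 1, 3 and 6 hours. Better recovery early on points to downstream metabolism.

If you need a closed balance, feed 13C-shikimate to trace products, or use 14C and count the medium, rinses, extract, pellet and trapped CO2.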